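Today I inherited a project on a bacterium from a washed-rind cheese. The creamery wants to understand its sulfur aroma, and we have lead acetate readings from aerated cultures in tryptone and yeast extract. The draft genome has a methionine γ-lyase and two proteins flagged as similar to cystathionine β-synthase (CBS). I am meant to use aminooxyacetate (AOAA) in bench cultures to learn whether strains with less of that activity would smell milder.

My first question is which way those two proteins move sulfide. If their annotated reaction combines it with O-acetylserine, they are cysteine synthases, and losing them could make the smell stronger. AOAA attacks their pyridoxal phosphate cofactor, so calling it a CBS inhibitor tells me little about the outcome. With the lyase still producing, I would expect more H₂S.

Could all that yeast extract make cysteine synthesis irrelevant? I shouldn't assume so. *Shewanella oneidensis* gives off more H₂S in LB when it lacks cysK or receives just 50 μM AOAA. Blocked CysK is the likely explanation, but it is unproven, and I have no evidence yet for my organism.

I'll start with 50 μM against an untreated control, hang 2% lead acetate strips for roughly 20 hours, and adjust for cell density. Controls must stay light enough to reveal darkening. Then I'll quantify with methylene blue and vary the dose, since more AOAA might hit the lyase too. If we can delete cysK, I'll look for a rise that complementation reverses and AOAA barely enlarges. A true CBS producer could give a drop instead.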